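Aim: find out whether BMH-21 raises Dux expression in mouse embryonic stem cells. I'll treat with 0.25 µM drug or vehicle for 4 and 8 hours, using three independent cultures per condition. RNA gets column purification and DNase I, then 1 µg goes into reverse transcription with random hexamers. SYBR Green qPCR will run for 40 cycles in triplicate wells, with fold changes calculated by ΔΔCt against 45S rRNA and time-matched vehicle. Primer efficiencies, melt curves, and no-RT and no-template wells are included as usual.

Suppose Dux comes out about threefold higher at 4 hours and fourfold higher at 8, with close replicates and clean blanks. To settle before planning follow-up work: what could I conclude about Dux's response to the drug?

ΔΔCt reports Dux relative to the reference, so the reference has to be unaffected by treatment. Here it is the drug's direct target. BMH-21 inhibits RNA polymerase I, which makes 45S pre-rRNA, and this precursor is processed within minutes to tens of minutes. Its level should fall well before the 4-hour sample.

The size and direction both fit an artefact. If Dux stayed constant while 45S fell to a third and then a quarter of vehicle, the calculation would give exactly threefold and fourfold increases. That needs 45S to come up only about 1.6 and 2 cycles later, which is entirely plausible. Close replicates and clean blanks would look the same either way.

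The raw Ct values offer a first check. Every reaction starts from 1 µg of total RNA, mostly long-lived mature rRNA, so that input is a much steadier baseline over 8 hours. Real induction should bring Dux up earlier in treated samples, whereas a reference effect would delay only 45S. Both could occur together.

The existing cDNA can be rerun against two or three polymerase II transcripts, such as Tbp, Hprt and Ppia, after checking that their Ct values hold steady. The 45S assay is then useful as confirmation that the drug worked.

As normalized, the result shows only that the Dux-to-45S ratio rose. Dux could be up, unchanged or even down, so I need to renormalize before planning any follow-up around induction.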